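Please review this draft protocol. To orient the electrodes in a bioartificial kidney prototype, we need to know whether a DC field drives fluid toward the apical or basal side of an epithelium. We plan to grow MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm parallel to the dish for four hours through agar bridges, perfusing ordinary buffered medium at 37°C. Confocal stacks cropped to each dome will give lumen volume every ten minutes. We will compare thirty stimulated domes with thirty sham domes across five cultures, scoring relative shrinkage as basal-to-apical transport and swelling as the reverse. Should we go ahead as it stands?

Let's start with what dome volume tells us. MDCK cells face the medium with their apical side and pump fluid underneath themselves, so swelling ordinarily means apical-to-basal transport, and our sign convention is right. Agar bridges keep electrode products away, and adequate perfusion should carry off the Joule heat.

Now we draw the field. In the device, choosing an electrode orientation means choosing which way current crosses the epithelium. In our dish, the field runs along it. For a dome 100 µm wide, 7.5 V/cm gives about 75 mV from end to end, enough to matter, but current enters apical-to-basal on the anode flank and leaves basal-to-apical on the cathode flank. Any flow proportional to that current therefore largely cancels in the total volume. If we swap the electrodes, a round dome experiences the mirror image of the same experiment and gives the same volume change. Whatever swelling or shrinkage remains could reflect rectification or stimulated secretion, but it cannot tell us which electrode belongs on which side.

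We also need volume to change only through transport across the cells. That is reasonable for a closed cyst, but a dome is a blister whose rim is held down by adhesion. MDCK sheets migrate in fields of a few volts per centimetre, so over four hours the rim may move, peel or let fluid escape beneath the neighbouring monolayer. We would score that drainage as basal-to-apical transport, and cropped stacks could hide its cause. Shams have no directed migration, so they cannot correct for it, and thirty domes would only make the misleading difference more convincing.

We should not run this as drafted, because even a clean, reproducible result could lead us to wire the prototype backwards. We should instead grow the monolayers on permeable supports, pass current across them in an Ussing-type chamber, and measure net volume flow at both polarities and at zero current. Cell-free supports will reveal electro-osmosis from the filter itself, and tracking transepithelial resistance will tell us whether the barrier survives.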